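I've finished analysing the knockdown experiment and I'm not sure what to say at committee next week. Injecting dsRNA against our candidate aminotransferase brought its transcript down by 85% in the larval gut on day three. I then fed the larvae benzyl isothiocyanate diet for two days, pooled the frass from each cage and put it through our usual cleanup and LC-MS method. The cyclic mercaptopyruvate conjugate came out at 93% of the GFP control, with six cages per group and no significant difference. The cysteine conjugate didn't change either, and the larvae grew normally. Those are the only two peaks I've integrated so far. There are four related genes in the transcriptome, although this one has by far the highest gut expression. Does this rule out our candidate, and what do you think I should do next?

No, it doesn't rule it out. Protein can outlast its transcript, residual enzyme may suffice, or a relative may compensate. The product also doesn't prove transamination: it can form spontaneously from a 4-amino analogue that retains the cysteine nitrogen, possibly made by oxidation. That route is untested in your larvae. Tell the committee that knockdown produced no detectable change in these two products, and show the confidence intervals.

- First, search your existing runs for that analogue, 0.984 Da lighter and probably eluting earlier, and for glutathione, cysteinylglycine and N-acetylcysteine conjugates. Compare fresh crude extract with cleaned extract, since conversion during cleanup could mask a difference.
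- Next, assay cysteine conjugate turnover in desalted knockdown and control gut homogenates, with and without keto acid, and measure all five transcripts through day five.
- If the analogue appears, feed [¹³C₃,¹⁵N]cysteine conjugate. Retained ¹⁵N favours enzymes that oxidise the amino group, so test oxygen dependence.
- If activity persists and needs keto acid, redose and feed later, or silence the relatives together. If it falls, try a short feeding pulse.

Recombinant enzyme would directly test your candidate's capability.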